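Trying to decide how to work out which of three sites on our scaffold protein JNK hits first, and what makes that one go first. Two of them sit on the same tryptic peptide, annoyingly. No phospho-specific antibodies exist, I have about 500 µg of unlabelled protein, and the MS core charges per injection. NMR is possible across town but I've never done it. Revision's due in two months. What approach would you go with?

I'd use Phos-tag gel time courses on a small mutant panel, with a few MS injections to confirm the order in wild type. That fits two months and tests the cause as well.

Order the constructs now: three that each retain one site, with the others changed to alanine, plus a triple-alanine control. Meanwhile, run wild type at about 5 µM with 10 to 50 nM JNK, 1 mM ATP and 10 mM magnesium, sampling from 1 to 120 minutes. At 0.5 µg per lane, you have plenty. Quench in SDS buffer, since EDTA distorts Phos-tag gels, and compare the mutants' initial rates by loss of the unshifted band.

Mutants can hide dependence between sites, so send the core three or four wild-type samples, including one where the singly phosphorylated form dominates. Ask whether Glu-C or chymotrypsin would separate the shared sites. Otherwise, ETD or EThcD fragmentation can usually localise the phosphate.

For the cause, the main candidates are serine versus threonine, flanking sequence, and which side of the docking motif a site is on. With JNK1 and a disordered region, serine tends to beat threonine, though flanks can override that, and sites N-terminal to the motif tend to be very slow. Distance usually matters little across about 13 to 43 residues downstream, so the nearest site needn't go first. This may not hold for your scaffold, so order a docking mutant, a moved motif and separate swaps of acceptor and flanks alongside the first panel, and see which changes the ranking.

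NMR follows all three sites at once, but needs fresh nitrogen-15-labelled protein and assigned peaks. I'd choose it only if the sites lie in a disordered fragment that expresses well and someone there will collaborate.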